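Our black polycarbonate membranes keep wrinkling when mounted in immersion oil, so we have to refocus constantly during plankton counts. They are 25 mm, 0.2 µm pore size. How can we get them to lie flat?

The likeliest cause is water left under the membrane, which stops the oil from wetting it evenly. After the last liquid passes, lift the filter off with the vacuum still on, then air dry it in the dark for a few minutes, until the sheen has gone.

Smear a very thin film of low-fluorescence oil on a clean slide. Touch one edge of the membrane down, sample side up, and roll the rest on slowly. Add about 10 µL of oil on top, lower a 25 mm square coverslip, and let it settle for five minutes. Press straight down gently through lens tissue, without sliding. Too much oil lets the membrane float and buckle, so blot any that escapes.

If the membranes are already puckered before mounting, they are probably being stretched into the filter support. Put a damp 0.45 µm cellulose backing filter underneath, keep the vacuum below about 150 mbar, and handle only the rim with flat forceps.

To tell which it is, mount one dry, unused membrane. If that lies flat, look to moisture or filtration. If it wrinkles, use less oil or try another lot.

For stubborn ones, cut the filter into halves or quarters, which relax more easily. Aluminium oxide filters such as Anodisc are the fallback, being rigid and flat, though brittle and more expensive.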